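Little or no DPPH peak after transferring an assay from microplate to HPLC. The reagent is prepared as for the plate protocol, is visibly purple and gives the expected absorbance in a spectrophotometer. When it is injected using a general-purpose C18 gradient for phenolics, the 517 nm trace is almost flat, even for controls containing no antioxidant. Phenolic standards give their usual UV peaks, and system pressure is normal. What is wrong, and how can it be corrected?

Most likely, the radical is being consumed during the run. Water-rich gradients can convert it to the reduced form, DPPH-H, which lacks the 517 nm band, and a plate concentration of 50 to 200 µM can vanish entirely. Work through the following in order.

1. Confirm detection first, because it is quick. Normal UV peaks do not prove that the visible channel is set correctly. Switch on the tungsten lamp, if fitted, and turn off reference wavelength correction, since a reference overlapping the broad DPPH band cancels signal. Then replace the column with a union and inject the control in methanol. A strong response at 517 nm points to the column or mobile phase.

2. Increase the solvent strength. This limits the loss and elutes any DPPH, which is much more hydrophobic than most phenolics, left behind by a short or weak gradient. Refit the column and flush with methanol while watching 517 nm, where a broad band suggests retained DPPH. Then try isocratic 80:20 methanol and water at 1 mL/min for a 150 × 4.6 mm column, injecting 10 to 20 µL of 0.1 to 0.2 mM DPPH. Record for 20 minutes initially, and raise the methanol to 90% if the peak is late or broad.

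3. Remove the acid. Phenolic methods usually contain formic acid or TFA, and acidic conditions can cause DPPH loss during the run. Compare the isocratic method with and without it. If the peak stays small or grows over successive injections, try a clean column, since retained antioxidants from earlier samples can consume the radical.

Once the peak appears, check that its area is linear with concentration (a large negative intercept suggests loss) and that replicate controls agree within about 2 to 3%. Stagger sample preparation so that every vial has the same reaction time at injection.

If phenolics and DPPH are needed in one chromatogram, use an acid-free gradient reaching at least 60% acetonitrile and record through a ten-minute hold. Inject DPPH alone at 0.5 to 3 mM, and divide its 517 nm area by that of the earlier DPPH-H peak at 330 nm. Work above the concentration where this ratio levels off, without saturating the detector, and scale up the antioxidants to match. The threshold depends on the system, but 2.5 mM is a reasonable start. If recovery remains poor, measure them in separate runs, keeping the acid-free isocratic method for DPPH.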